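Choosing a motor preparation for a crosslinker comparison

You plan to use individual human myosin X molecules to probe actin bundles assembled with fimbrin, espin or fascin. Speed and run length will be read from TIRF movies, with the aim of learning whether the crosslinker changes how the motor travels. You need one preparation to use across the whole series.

The customary choice is a zipper-stabilized fragment, on the assumption that an autoinhibited motor with a micromolar dimerization Kd cannot run at nanomolar concentration. This needlessly discards the native protein. Full-length human myosin X moves processively on fascin bundles and bare filaments with no zipper or cargo. Its behaviour on your other bundles is what you will be testing, so make fascin the positive control.

Produce the intact motor with monomeric mWasabi at the N-terminus, co-expressing calmodulin from baculovirus. Hold the stock around 10 µM. For every chamber, make a new 7 nM dilution and load it at once, using motility buffer with 0.5 µM calmodulin, 1 mM ATP and 50 mM KCl at pH 7.0. Film at 30 °C.

Look for fascin runs averaging about 2 µm. If there are none although the protein is active in a gliding assay, change to residues 1–938 with a flexible 19-residue linker and a leucine zipper. Otherwise, carry the full-length preparation through the series.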